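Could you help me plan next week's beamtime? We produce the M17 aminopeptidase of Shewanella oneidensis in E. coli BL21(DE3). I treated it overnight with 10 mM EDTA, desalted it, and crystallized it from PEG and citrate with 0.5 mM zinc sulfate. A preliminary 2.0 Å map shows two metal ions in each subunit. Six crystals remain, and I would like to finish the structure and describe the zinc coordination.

The usual approach is to build the metal you added and accept an anomalous peak near 1 Å as confirmation, but manganese passes that check too. Manganese from E. coli can remain in both M17 sites after EDTA treatment and crystallization with zinc alone. Evidence on how often is thin, so let your crystals decide. Refinement will not warn you: Mn²⁺ has 23 electrons against 28 for Zn²⁺, a gap absorbed by occupancy or B-factor, and restraints can conceal its roughly 0.1 Å longer bonds.

1. Back-soak a crystal in zinc-free cryoprotectant, since mother liquor also fluoresces. Take an X-ray fluorescence spectrum and inspect 5.90 keV for manganese and 8.64 keV for zinc.

2. Give priority to two datasets from that same crystal, at 0.98 and 1.305 Å. These straddle the zinc edge at 1.283 Å. Do not merge Friedel mates.

3. Compute an anomalous difference map from each, using your refined phases and identical resolution limits.

4. For every site, divide the long-wavelength peak by the short-wavelength peak. Height roughly follows occupancy times f″. Zinc's f″ drops from about 2.5 to 0.5 electrons, giving 0.2, whereas manganese's climbs from 1.3 to 2.1, giving 1.6. An intermediate ratio may reflect both metals. Use any visible sulfur peaks to allow for unequal noise.

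5. Read the ratios alongside the spectrum. Growth argues against zinc but also fits iron, cobalt, nickel, or copper. If several candidates survive, bracket their edges too, including manganese's at 1.896 Å.

6. Only then finish refinement, with the supported element's scattering factors and distances of about 2.15–2.2 Å for Mn–O or 2.0–2.1 Å for Zn–O. Look for flat residual density and B-factors close to the ligands'. Refine each occupancy separately, because your citrate could deplete either site.

Report the result as the crystal's metal content, since the physiological cofactor needs separate evidence.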